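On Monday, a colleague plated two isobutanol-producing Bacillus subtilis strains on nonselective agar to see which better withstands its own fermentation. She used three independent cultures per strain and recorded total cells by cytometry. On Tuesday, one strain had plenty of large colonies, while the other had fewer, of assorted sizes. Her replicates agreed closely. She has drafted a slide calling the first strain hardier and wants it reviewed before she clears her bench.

The slide could name the wrong winner. Tuesday's count is the eventual count multiplied by the share of colonies visible so far, and that share can differ between similar producers. A strain that recovers slowly may have far more survivors. The assorted sizes hint that colonies are still emerging, and close replicates offer no protection because all were read equally early.

She should mark the existing colonies, wrap the plates against drying, and hold them at room temperature with blank plates. She should then add new colonies to the tally each day, for five days or longer, until neither strain has gained any for two days running.

Using plates with roughly 30–300 final colonies, she can calculate the culturable fraction as colonies / (mL plated × dilution fraction × total cells/mL). The revised slide should show this fraction and the time to plateau as separate results.

The slow strain may still lose, since delay does not predict survival. Evidence on timing is thin and comes from E. coli, so her daily record must decide when to stop.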